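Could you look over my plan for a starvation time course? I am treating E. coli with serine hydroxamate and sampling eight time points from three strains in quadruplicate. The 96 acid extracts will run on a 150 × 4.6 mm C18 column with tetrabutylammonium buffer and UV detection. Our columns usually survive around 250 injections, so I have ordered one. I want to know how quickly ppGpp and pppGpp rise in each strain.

Your peaks arise as phosphate-rich nucleotides travel through a column exposed to every previous extract. Divalent metals probably accumulate there, and ppGpp can split into sharp and flat components by injection 30–50. Integrating the sharp part would make later samples read low.

Build in a wash every 20–25 injections, provided the column tolerates pH 8. Run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly another 30 mL of 5% acetonitrile. Only then use strong organic solvent, which would otherwise precipitate EDTA. Reload tetrabutylammonium until retention settles.

The interval and volumes are starting suggestions, so compare a ppGpp standard with its new-column shape and area every tenth injection.

Before committing samples, spike an extract with both alarmones at expected levels. Even a clean column may miss basal ppGpp and all pppGpp. If yours does, measure both separately by strong anion exchange, using 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min and detection at 252 nm.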